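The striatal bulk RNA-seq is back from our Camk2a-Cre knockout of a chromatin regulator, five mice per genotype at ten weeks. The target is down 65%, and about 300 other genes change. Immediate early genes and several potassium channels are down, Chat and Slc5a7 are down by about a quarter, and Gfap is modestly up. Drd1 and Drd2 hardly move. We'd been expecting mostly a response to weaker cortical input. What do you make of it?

I think you've deleted the gene in the striatum itself. Weaker cortical input is unlikely to lower the target by 65%, and cortical axons contribute very little RNA. Medium spiny neurons express Camk2a, and many Camk2a-Cre lines recombine in them.

The immediate early gene and potassium channel changes could therefore reflect local deletion, altered input or both. Stable Drd1 and Drd2 argue against major spiny neuron loss, while Gfap suggests mild astrocyte reactivity. Chat and Slc5a7 point to cholinergic interneurons, either fewer cells or less expression per cell. That could be secondary, but the BAC Camk2a-iCre line recombines in most of these cells, so it may be a direct effect if they express your gene. Check which line you have, since others may differ.

First, check reads over the floxed exons, and see whether Slc18a3 and Lhx8 also fall. Then run a deletion-specific PCR on striatal DNA, including tail DNA to catch germline recombination. The most informative follow-up is staining for your protein with DARPP-32 and ChAT in three or four mice per genotype, which shows which cells have lost it. Count the cholinergic cells too, remembering that faint ChAT can mimic cell loss and that normal numbers don't mean Cre spared them.

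To separate the causes, inject AAV-Cre into either cortex or striatum of floxed mice and measure your top hits four weeks later. Avoid AAV1, which can carry Cre across synapses, and match handling and collection time for the immediate early genes. For now, I'd describe this as a forebrain knockout.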